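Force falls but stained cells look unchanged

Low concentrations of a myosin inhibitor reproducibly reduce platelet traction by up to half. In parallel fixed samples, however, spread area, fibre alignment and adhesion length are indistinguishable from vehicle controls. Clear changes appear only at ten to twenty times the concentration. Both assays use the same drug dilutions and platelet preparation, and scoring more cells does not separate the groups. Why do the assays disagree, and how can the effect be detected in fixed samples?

Both assays are probably right. Traction follows the number of working myosin motors fairly directly, whereas spreading is driven mainly by actin polymerisation, and bundles and adhesions need only modest tension to form. Force can therefore halve while the architecture stays intact, and scoring more cells will not help.

What can change is the packing within those structures, so I would measure that first, in platelets spread on fibrinogen-coated glass:

- By STED, divide background-subtracted phalloidin intensity integrated across each bundle by its width, and measure myosin IIA cluster intensity. Expect both to fall.
- By STORM, measure vinculin nanocluster area and localisations per unit cluster area. Expect larger, sparser clusters.

Stain and image each donor's conditions together, with identical settings and analysis. Packing is an indirect, not yet well established indicator of force, so pilot it against traction, with 3 µM blebbistatin as a benchmark.

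Two other explanations are worth checking:

- If the stained cells are on glass and traction is measured on gels or posts, the rigid surface may mask the effect. Fix and stain platelets on the traction substrate itself. If morphology is still unchanged there, substrate stiffness is not the explanation.
- A late endpoint can hide slower maturation. Match the timing of drug addition, then fix at about 5, 15, 30 and 60 minutes to see whether the groups differ early.

Without super-resolution, or for a direct readout, use a substrate that records force:

- Microposts or elastomer films printed with fluorescent dots need no relaxed reference image, and deformation largely survives fixation. Coat with fibrinogen, fix with 4% formaldehyde for 10 to 15 minutes and keep them wet. Image some cells before and after fixation to measure any relaxation.
- Irreversible DNA tension probes leave a fluorescent record of integrin loading and suit work on glass. They report threshold crossings rather than total traction, so try both low and high threshold versions.

Among conventional stains, phosphorylated myosin light chain is useful for ROCK or MLCK inhibitors, but not for blebbistatin, which acts downstream of phosphorylation. The ratio of vinculin or zyxin to integrin at adhesions may be more sensitive than your current measures, but would also need validating against traction.

Run vehicle, low dose and high dose together, with the high dose as your positive control and donors as replicates. If you are using blebbistatin, protect live samples from blue light, which inactivates it and is phototoxic.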